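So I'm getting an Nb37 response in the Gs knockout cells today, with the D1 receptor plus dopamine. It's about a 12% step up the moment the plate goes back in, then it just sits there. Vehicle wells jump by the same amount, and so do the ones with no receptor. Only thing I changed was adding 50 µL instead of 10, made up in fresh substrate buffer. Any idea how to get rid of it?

That's an addition artifact, since it appears with vehicle and without receptor, and it gives you no reason to doubt the knockout. The quickest fix is to return to 10 µL additions in your previous buffer.

There are three plausible contributors, likeliest first:

1. The fresh substrate is raising the light output. Adding 50 µL replenishes what has been consumed or oxidized since the baseline began. This directly lifts a split-luciferase signal and can shift a BRET ratio if counts are low or near detector saturation. Make the drug in substrate-free buffer and keep the addition small, or use the same substrate mix for cells and drug, prepared at the same time.
2. The extra volume is changing light collection. A higher liquid level alters the optics, which fits an instant, permanent step. Keep additions to about a tenth of the well volume.
3. The addition is changing the temperature or buffer composition. Prewarm it, match the pH and solvent, and minimize time outside the reader. Temperature alone fits less well, because that effect should fade.

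You can separate these on one strip of no-receptor cells. Compare taking the plate out and adding nothing, adding 10 µL as before, adding 50 µL of plain warm buffer, and adding 50 µL of warm buffer with fresh substrate. A step only with fresh substrate implicates the substrate, a step with both 50 µL additions implicates volume, and a step with no addition implicates plate handling. Look at the raw counts as well as any ratio.

If you need 50 µL for mixing, use it in every well and correct against matched vehicle wells. Today's data should be usable that way too: normalize each well to its own baseline, then subtract the vehicle trace. Dopamine should come out flat in the knockout, as expected. Include parental or Gαs-rescued cells next time, so you can show that the sensor would have detected a real response.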